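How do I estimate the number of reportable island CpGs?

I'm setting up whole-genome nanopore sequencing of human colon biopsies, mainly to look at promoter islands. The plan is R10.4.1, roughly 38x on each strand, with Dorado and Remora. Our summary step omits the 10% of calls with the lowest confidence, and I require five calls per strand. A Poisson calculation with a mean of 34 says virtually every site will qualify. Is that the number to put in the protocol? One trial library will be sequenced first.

Putting the reduced mean into a Poisson model treats filtering as even thinning, and it is not even. Islands, promoters and GC-rich sequence lose more than their share, so you will underestimate dropout exactly where you care about it. Around your depth, the filter could cost about one island site in ten. Evidence for that size is slim, so get your own number from the first library.

1. Choose the threshold once, from genome-wide calls.
2. Export both total and passing calls for each site, per strand, since that is how you will analyse them.
3. Split sites by genomic context. In each, count those with total ≥ 5 and passing < 5. This is the loss due to filtering, and it is the count that matters most.
4. Give sites with total < 5 their own column. Unmethylated sites are missing far more often than fully methylated ones, but about half of those absences occur with an unfiltered caller too.
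5. Flag survivors for which 1 − passing/total exceeds the genome-wide discarded fraction. Around two-fifths of human island sites fall in this group. In CpG-rich promoters, calling them methylated is roughly 7 to 10 percentage points less precise than for those promoters overall.
6. Use passing calls at your targets for any power calculation.

If only a few targets are lost or flagged, carry on and report that. If there are many, switch to Rockfish. It keeps every call, recovers around five percentage points more of the unmethylated sites, and does better at flagged CpG-rich promoter sites. It takes a lot of computing and will not reliably raise genome-wide correlation with bisulfite.

It also cannot separate 5mC from 5hmC. If you need that, stay with Remora, try extra sequencing where raw depth is borderline (it isn't known to work), and validate any gentler filter against bisulfite first.

Either way, put the counted figure in your protocol in place of the Poisson one.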